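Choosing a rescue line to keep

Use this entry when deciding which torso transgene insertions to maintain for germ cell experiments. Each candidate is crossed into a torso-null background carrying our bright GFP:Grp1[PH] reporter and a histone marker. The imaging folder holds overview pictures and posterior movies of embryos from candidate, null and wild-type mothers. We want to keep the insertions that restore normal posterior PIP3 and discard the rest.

The reporter is strongly expressed, so even nulls can show broad, bright poles and appear rescued, possibly through binding to other lipids.

1. Divide membrane by nonnuclear cytoplasmic intensity in each bud, because overall polar brightness can hide failed rescue.
2. Average buds per embryo, since embryos are the replicates.
3. Plot the 300 seconds up to cycle 10 metaphase and judge rescue at metaphase, because nulls can resemble wild type earlier.
4. Confirm that nulls fall below wild type before discarding anything, since evidence for this timing is sparse.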